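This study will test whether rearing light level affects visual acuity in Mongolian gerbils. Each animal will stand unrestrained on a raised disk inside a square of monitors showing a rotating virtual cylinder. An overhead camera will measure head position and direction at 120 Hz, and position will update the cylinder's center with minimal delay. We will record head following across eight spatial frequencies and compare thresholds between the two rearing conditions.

The minimal delay between head movement and cylinder movement needs changing before data collection. Fast recentering abruptly widens stripes on one side, which may resemble an approaching predator. If the gerbil flinches, it displaces the cylinder again and can keep startling itself. Accurate tracking does not prevent this, and later analysis cannot recover the interrupted following.

We will therefore slow the center by averaging the preceding 80 head positions, about 0.7 seconds. Rotation and scored head direction will bypass this average.

The concern rests on informal observation in mice, so we will tune the window on live gerbils. We will inspect paired head and center traces for alternating shifts and flinches, increasing the window until these episodes cease. Both rearing groups will receive the same final setting. We will report offset divided by screen distance as the approximate upper bound on fractional spatial frequency error.

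Following scores will be corrected for chance using stationary gratings. We will compare groups on each animal's half-maximum from a logistic fit to the declining part of its curve.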